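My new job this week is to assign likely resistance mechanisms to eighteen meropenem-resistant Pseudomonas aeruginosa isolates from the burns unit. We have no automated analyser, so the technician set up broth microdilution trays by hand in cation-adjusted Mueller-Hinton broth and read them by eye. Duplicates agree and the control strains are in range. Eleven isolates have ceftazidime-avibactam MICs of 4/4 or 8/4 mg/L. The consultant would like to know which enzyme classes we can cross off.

Most people would cross off class B for those eleven, since avibactam does not inhibit metallo-β-lactamases (MBLs) and microdilution is the reference method. But MBLs need zinc, and broth may contain only about 0.02 mM, apparently too little for some producers to show resistance. Duplicates share that broth, and routine controls will not expose the problem. My plan is therefore as follows.

1. I will cross off nothing on these MICs.

2. I will test all eighteen for NDM, VIM and IMP by PCR or lateral flow, and recommend doing so before anyone starts ceftazidime-avibactam. This matters most.

3. If those tests are unavailable, or a susceptible isolate is positive, I will check activity. I will incubate 10 µg meropenem disks for four hours in broth suspensions with and without 5 mM EDTA, then overnight on a susceptible E. coli lawn. Provided the tube without EDTA shows carbapenemase activity, a zone at least 5 mm wider with EDTA indicates an MBL. An accompanying serine carbapenemase can hide that difference. A carrier with no activity goes for sequencing, as its gene may be broken.

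4. For any MBL I find, I will flag the susceptible MIC as unreliable and ring the burns team. Whether such infections respond to the drug is unsettled, since infected tissue can also be short of zinc.

5. Only for active enzymes will I repeat the trays in replicate, with and without zinc sulfate, including control strains and growth controls. I will try additions of 0.07, 0.12 and 0.17 mM, because strains differ in their needs. The evidence for this is thin, so my paired trays must show whether it works here. Continued susceptibility will not exclude an MBL.

Supplemented MICs will stay out of patient reports, because that broth is unvalidated and may distort results for other drugs.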